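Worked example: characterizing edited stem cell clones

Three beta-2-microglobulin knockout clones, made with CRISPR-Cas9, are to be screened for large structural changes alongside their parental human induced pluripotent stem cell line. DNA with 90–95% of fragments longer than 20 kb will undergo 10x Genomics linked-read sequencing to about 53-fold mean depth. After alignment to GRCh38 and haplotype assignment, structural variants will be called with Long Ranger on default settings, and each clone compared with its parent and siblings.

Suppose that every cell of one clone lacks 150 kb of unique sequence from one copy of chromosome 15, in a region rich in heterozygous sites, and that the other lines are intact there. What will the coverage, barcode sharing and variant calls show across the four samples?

A deletion like this leaves several marks in linked-read data. At 53-fold depth, each chromosome copy contributes about 26-fold, so losing one halves the coverage across the interval. Molecules crossing the new junction also carry the same barcode into two flanks that lie 150 kb apart in the reference.

One concern is whether the DNA is long enough, since the quality threshold is only 20 kb. However, a molecule need only cross the junction, where the flanks are now adjacent, and does not have to span the missing 150 kb. Molecules of a few tens of kilobases will do that in good numbers. Some very long molecules from intact chromosomes may link the same positions, but they will also have reads in between.

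I would also consider whether library preparation, alignment or calling could mimic or hide the event. Such artefacts are mainly a problem in repeats, at low depth or with subclonal changes. Here the sequence is unique and every cell is affected. An artefact would have to halve coverage over 150 kb, remove one haplotype and link the two flanks, all in just one sample. That is very unlikely, and systematic mapping errors should appear in the parent and siblings too.

Expect the affected clone to drop to roughly 26-fold coverage across the interval, with normal depth on either side. Sites that are heterozygous in the parent will show only the retained allele and will generally be called homozygous. The barcode matrix should show excess off-diagonal sharing between the flanks, assigned to the deleted haplotype, and Long Ranger should call a heterozygous deletion of about 150 kb. The parent and the other two clones should show about 53-fold coverage, both haplotypes, the usual decline in barcode sharing with distance and no deletion call there.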